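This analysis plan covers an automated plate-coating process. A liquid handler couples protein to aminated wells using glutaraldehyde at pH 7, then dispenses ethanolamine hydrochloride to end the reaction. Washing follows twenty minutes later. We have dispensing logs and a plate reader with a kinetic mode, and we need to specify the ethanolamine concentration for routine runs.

Most people would dispense the strongest solution and check its final color. However, the hydrochloride adds salt, which can delay reaction without changing the endpoint.

We will therefore monitor protein-free wells spanning 20–200 mM, including a low dose brought to the highest dose's chloride level with NaCl. A lag in that control points to salt. Doses will be ranked by twenty-minute absorbance divided by the plateau common to high doses. The supporting evidence is limited and concerns lysine coloration, so we will confirm the ethanolamine choice by measuring leftover aldehyde.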